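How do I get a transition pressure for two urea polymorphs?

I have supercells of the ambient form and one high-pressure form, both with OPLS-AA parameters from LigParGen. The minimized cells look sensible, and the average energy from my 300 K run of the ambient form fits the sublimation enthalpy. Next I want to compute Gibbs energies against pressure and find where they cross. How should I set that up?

First check that your ambient form still exists at the end of that run, because a crystal free energy assumes it does. LigParGen computes its own charges, so you are effectively using a different force field from tabulated OPLS-AA. Its much stronger urea charges appear to collapse the lattice into a dense amorphous solid, which goes well beyond misranking polymorphs. Minimized cells and cohesive energy can both hide this.

Run about 5 × 5 × 5 cells of each form for 10 ns or longer at constant temperature and pressure, with independently scaled axes. Do the same with tabulated OPLS-AA. Watch the molecules: disorder without translation or rotation means an amorphous solid, and that model is out. Add hotter runs to expose trapping. The charge explanation is unproven, but your trajectories will show whether the packing holds.

With a model that keeps both forms ordered, obtain each Gibbs energy at one pressure, for example through an Einstein crystal calculation. Then integrate dG = V dP per molecule to find the crossing, confirming order at every pressure.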